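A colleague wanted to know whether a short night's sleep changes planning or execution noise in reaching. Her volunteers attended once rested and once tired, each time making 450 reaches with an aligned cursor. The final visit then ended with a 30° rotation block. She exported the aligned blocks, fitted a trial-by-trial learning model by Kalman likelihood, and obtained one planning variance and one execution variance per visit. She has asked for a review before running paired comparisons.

Keep these fits and run the paired comparisons. Fixed variances are a concern during adaptation, when a large fast state appears to bring extra planning noise that gets mistaken for execution noise. Here the only rotation came after all the exported trials, so the fast state should have stayed near zero, leaving a state-dependent noise term almost nothing to explain. She should take each volunteer's tired-minus-rested difference in each variance and report the mean differences with confidence intervals. Simulating and refitting 450-reach blocks will provide the usual check on precision.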